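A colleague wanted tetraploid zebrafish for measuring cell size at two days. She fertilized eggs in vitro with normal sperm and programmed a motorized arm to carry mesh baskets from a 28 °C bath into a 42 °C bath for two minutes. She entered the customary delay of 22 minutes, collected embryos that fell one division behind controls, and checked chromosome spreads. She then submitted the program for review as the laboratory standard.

The spreads can establish doubling, but this project also needs healthy embryos, and many that stall cleanly are malformed or dead a day later. However precise the arm, at 22 minutes it heats embryos entering mitosis, a sensitive stage. Reset the delay to 18 minutes, when the pronuclei are completing fusion and prophase has yet to start. That opening lasts only about two minutes and rests on limited evidence, so run sibling baskets at 14, 16, 18, 20, 22 and 24 minutes across several clutches. Choose the standard by normal one-day morphology, recording how many eggs each basket held.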